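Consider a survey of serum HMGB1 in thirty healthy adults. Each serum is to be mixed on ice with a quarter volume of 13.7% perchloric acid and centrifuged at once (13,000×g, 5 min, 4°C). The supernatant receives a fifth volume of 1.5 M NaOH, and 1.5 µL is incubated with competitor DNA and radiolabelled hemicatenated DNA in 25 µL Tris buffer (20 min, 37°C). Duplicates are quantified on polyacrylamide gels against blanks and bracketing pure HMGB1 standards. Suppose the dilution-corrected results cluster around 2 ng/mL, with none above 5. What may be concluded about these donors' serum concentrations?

I first wonder whether the acid removes or damages HMGB1, since pure standards would not reveal that loss. The final perchloric acid concentration is about 2.7%. HMGB1 is unusually soluble in this acid, being classically extracted at 5%, and retains structure-specific DNA binding after brief, cold exposure and neutralisation. Some could be trapped in the pellet, but disguising 20 ng/mL as 2 would need 90% loss, which is unlikely.

Could leftover acid upset binding? Roughly 0.27 M acid meets 0.3 mole of base per litre of supernatant, so they nearly cancel, and the remainder is diluted about seventeenfold into Tris.

I also check whether there is enough to detect. After the 1.5-fold dilution, each reaction receives about 2 pg, giving roughly 3 pM. That is workable with a radiolabel and HMGB1's exceptionally tight binding to hemicatenanes, and the standards bracket it.

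I would conclude that these donors have low serum HMGB1, typically about 2 ng/mL, with none measuring above 5. Spiked serum would refine the recovery figure, but I would not expect it to change that reading.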